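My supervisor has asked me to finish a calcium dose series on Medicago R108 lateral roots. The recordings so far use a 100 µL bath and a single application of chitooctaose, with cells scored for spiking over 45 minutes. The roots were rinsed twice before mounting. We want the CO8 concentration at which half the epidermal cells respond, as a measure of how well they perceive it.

What happens to the CO8 during those 45 minutes? Medicago chitinases can halve it in around 10 minutes, and pieces shorter than four residues cause no spiking. Two rinses will not stop a living root from releasing more enzyme. Adding replicates alone would give me a precise underestimate of sensitivity.

I need inhibition that lasts through the recording. Each root will get 1 mM acetazolamide for half an hour, followed by CO8 made up in 1 mM acetazolamide. I will check that it has dissolved, aim for 0.1% DMSO, and repeat all doses with solvent alone at the same pH. Both sets need chambers without CO8, although the inhibitor itself should not cause spiking.

I will score the delay to the first spike and the fraction responding, expecting shorter waits and responses at lower doses with protection. Timed bath samples analyzed by MALDI-TOF will show how well CO8 persists in our small volume. Both fitted midpoints go in the report, and I will label the inhibited one as apparent because degradation is only slowed.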